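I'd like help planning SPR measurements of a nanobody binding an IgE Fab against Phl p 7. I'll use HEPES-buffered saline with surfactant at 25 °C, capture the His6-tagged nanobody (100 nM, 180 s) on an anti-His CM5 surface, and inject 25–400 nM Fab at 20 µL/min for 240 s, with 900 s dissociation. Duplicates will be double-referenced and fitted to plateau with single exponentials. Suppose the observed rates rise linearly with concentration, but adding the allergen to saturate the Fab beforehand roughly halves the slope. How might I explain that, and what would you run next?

The nanobody sits on the anti-His surface through capture, injection and 15 minutes of washing. Fab binding could conceivably loosen its tag, but the tag normally lies away from the binding site, and double referencing removes ordinary leakage. Halving the slope would require substantial Fab-dependent loss specific to one condition. That should produce drooping plateaus or responses below the reference baseline, so clean exponentials would make it unlikely.

The Fab meets allergen in the vial, waits, then crosses the chip within seconds. Provided excess allergen accompanies it at every dilution, occupancy persists throughout association. Phl p 7 does need bound calcium for its usual IgE-binding conformation, so EDTA could undo saturation. None is listed, however, and wholly inactive allergen would leave the slope unchanged. Partial occupancy remains worth checking, because half the Fab being blocked would also halve the slope.

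Once bound, the Fab carries only about 9 kDa more, slowing diffusion by roughly 5%, far too little to explain the result. Allergen-mediated Fab pairing could contribute more, by reducing the number of independently diffusing particles.

Since the slope estimates the association rate constant, the likeliest reading is that allergen-bound Fab binds about half as fast, through steric, electrostatic or conformational effects. This alone does not establish allostery. Next, titrate untagged allergen against fixed Fab, with roughly 1 mM calcium in all solutions and an allergen-only control. A slope levelling at half supports slower binding of the complex, whereas one approaching zero indicates competition. Compare dissociation rates to obtain affinities, and check pairing by SEC-MALS.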